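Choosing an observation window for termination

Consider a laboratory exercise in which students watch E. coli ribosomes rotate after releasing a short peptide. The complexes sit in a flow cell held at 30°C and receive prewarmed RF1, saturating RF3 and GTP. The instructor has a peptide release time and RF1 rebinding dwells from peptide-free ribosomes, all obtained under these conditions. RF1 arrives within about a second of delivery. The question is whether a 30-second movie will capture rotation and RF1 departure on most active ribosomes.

An observation window is normally chosen by adding the mean durations of the successive steps and allowing several times the total. Here, add the RF1 arrival time, the peptide release time, and the rebinding dwell through rotation and departure. The sum is a few seconds, so 30 seconds is ample.

Such addition fails near 20°C. Ribosomes terminating for the first time need an activation step before rotation, and rebinding measurements leave it out. In the cool, it can last about 30 s regardless of RF3, and movies must run for minutes. This flow cell, however, is at 30°C, where activation takes under a second and the entire interval from binding to rotation is about 1 s. There is no long wait to accommodate, and the simple estimate serves for choosing the window.

Start recording just before delivery, and collect 10 frames per second to follow the brief events after rotation. Adjust the illumination so that the dyes last at least ten times the expected sequence. Students can then score arrival, rotation and departure directly from each trace.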